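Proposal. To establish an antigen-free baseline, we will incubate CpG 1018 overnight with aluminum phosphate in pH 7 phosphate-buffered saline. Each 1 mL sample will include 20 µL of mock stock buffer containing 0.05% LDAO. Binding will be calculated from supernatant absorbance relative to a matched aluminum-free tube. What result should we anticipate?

Review. Equating disappearance with binding gives too high an answer if something else removes the solute. LDAO is a candidate, since at a final 0.05% it can deplete CpG in samples and controls alike, apparently by precipitation, even in clear, neutral saline. Laboratories disagree about this, and anyone working at that level should check recovery.

However, the loss needs enough detergent. Your fiftyfold dilution leaves 0.001%, and without antigen, CpG stays dissolved overnight even at 0.004%.

Proceed as written, taking the bound fraction as one minus the ratio of sample to control concentration. Expect a value near zero, because both the adjuvant and the oligonucleotide are negatively charged.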